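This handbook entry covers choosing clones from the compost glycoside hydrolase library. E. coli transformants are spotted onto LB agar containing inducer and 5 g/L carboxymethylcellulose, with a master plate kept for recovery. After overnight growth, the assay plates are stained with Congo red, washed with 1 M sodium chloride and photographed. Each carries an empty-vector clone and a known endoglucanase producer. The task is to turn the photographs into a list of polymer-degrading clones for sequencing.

The contrast on these plates comes from Congo red bound to carboxymethylcellulose. On unstained agar containing high-molecular-weight levan, partial digestion can increase turbidity, so cloudy zones must also be kept as candidates and checked by chromatography. Our plates contain no levan and are read by dye retention. Score pale halos in the normal way.

1. Inspect the controls first. The known producer should have a pale or yellow halo, and the agar around the empty-vector clone should remain red. If either fails, repeat the plate, because the other spots cannot be interpreted reliably.

2. Check that the background is evenly stained. Thin agar and uneven washing can leave light patches unrelated to any colony.

3. Confirm that each clone grew. Record failed spots as untested, since a lack of cells says nothing about the encoded enzyme.

4. Mark a clone as positive when a pale zone is centred on its spot and extends beyond the growth. Cleaved chains retain the dye poorly, whereas a faint footprint alone can result from the colony shielding the agar during staining.

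5. Measure the halo and colony diameters in two directions and average each pair. Keeping both measurements helps to distinguish a broad zone of digestion from a merely large colony.

6. Recover positives from the master plate and streak them to single colonies. Flooding can move cells between spots, so the stained plate is a poor source of pure clones.

7. Retest one or two colonies from each streak under the same conditions. A repeated halo makes a staining fault or picking error unlikely.

8. Send the repeat positives for sequencing. If their activities must be ranked, measure initial reducing-sugar release in liquid, because halo size also depends on expression, release from cells and diffusion.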